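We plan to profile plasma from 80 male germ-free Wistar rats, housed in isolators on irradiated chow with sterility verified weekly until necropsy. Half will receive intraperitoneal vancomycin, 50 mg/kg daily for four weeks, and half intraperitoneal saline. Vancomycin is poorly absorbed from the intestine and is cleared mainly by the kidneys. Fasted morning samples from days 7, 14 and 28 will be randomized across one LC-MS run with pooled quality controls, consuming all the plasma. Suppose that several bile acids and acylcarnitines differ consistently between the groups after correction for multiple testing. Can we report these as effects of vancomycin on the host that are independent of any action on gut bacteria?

Your claim depends first on whether there are any gut bacteria for vancomycin to act on. Intraperitoneal dosing alone would not settle that, since some drug could reach the intestine in bile. But your rats are germ-free, with sterility verified through necropsy, so any drug reaching the lumen meets no living community. Irradiated chow contains dead bacterial material, but both groups eat it, and vancomycin works by blocking cell wall synthesis in growing organisms.

Four weeks of treatment could also affect the kidneys, irritate the peritoneum or reduce feeding, any of which might shift acylcarnitines or bile acids. Those would still be consequences of giving vancomycin to an animal without bacteria. They limit what you can say about mechanism, such as a direct action on hepatic metabolism, but leave your proposed claim intact. Saline injections match the handling, and fasted morning sampling limits variation from meals and time of day.

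A measurement artifact would matter more, because only treated plasma contains the drug, and neither randomization nor pooled controls would remove ion suppression confined to that group. However, rats clear vancomycin within hours, so little should remain a day after dosing unless renal function is badly impaired. It also elutes well before bile acids and longer acylcarnitines on a typical reversed-phase column, making it an unlikely explanation for changes across both classes. Finally, if each treatment had its own isolator, housing could be mistaken for a drug effect, which is easily avoided at allocation.

Yes, you can report these as host effects of intraperitoneal vancomycin that do not require gut bacteria, stating that they were observed in male germ-free rats, whose bile acid pool differs from that of colonized animals. There is little risk in that reading, provided both treatments are represented in each isolator and you draw blood before the day's injection.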